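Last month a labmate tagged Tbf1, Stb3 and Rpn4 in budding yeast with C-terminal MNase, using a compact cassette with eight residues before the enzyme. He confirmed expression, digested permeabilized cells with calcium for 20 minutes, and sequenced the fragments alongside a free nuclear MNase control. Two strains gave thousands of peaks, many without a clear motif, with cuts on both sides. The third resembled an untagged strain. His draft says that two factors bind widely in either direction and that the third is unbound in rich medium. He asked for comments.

Neither conclusion follows yet. The enzyme has to get from the tagged end to the DNA, and eight residues may be too few when a folded domain holds that end away. A bound factor would then leave no trace. Nor does a compact cassette ensure directional cuts, because a protein's own flexible tail probably sets the range. I would repeat the work as follows.

1. Retag all three with about 33 mostly hydrophilic residues: eight from the vector, then 3×FLAG with a few joining residues, then MNase. This matters most for the silent strain.

2. Examine the domains of each factor and prefer the terminus nearest its bound DNA. For the two symmetric profiles, consider N-terminal fusions, since changing ends can change the symmetry.

3. Run the existing short fusions beside the new ones, factor by factor. The longer design is supported by only a few proteins, and the effect of length has not been separated from that of the epitope, so this comparison is a useful check.

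4. Collect at about 30 seconds after calcium and call sites there. Treat the motif-poor 20-minute peaks as unconfirmed until an independent assay supports them. Their status is debated, and they may be incidental cuts in open chromatin beside true sites, which the free enzyme cannot exclude. Put random positions through an identical motif search and alignment. Compare DNA shape and the fraction within 250 bp of a strong site. Random-like shape with clustering near strong sites would warrant suspicion.

5. Orient sites by motif strand and average fragment ends at each base over 100 bp. Multiply counts by genome size divided by mapped fragments, treat the control likewise, and subtract it.

6. Confirm that known sites exceed random regions, typically by about tenfold to several tens of times. Only then compare flanks, using matches with p < 0.001, as weaker ones can lack asymmetry. Report one-sided cutting as oriented binding and persistent symmetry as undetermined.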